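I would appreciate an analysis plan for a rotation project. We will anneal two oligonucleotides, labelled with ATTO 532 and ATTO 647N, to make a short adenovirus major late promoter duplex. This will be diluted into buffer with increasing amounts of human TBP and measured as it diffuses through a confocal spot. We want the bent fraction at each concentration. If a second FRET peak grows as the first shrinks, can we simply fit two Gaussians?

Yes. The case that calls for more care is a promoter mounted in a DNA origami force clamp, where adding TBP produces extra density around E = 0.4–0.5. Free duplexes with TBP lack that density. Your two annealed strands involve no origami, so whatever produces it, you have no reason to include a carrier-related component.

1. Measure the duplex alone, diluted enough that molecules cross the focus one at a time. Select bursts with an active donor and acceptor, and apply your standard corrections. Fit one Gaussian to establish the centre and width of the unbent population.

2. Add TBP across your concentration range, keeping buffer and temperature constant. Let each sample equilibrate. Comparing the early and late parts of a recording will show whether the populations have stopped changing.

3. Use a sample with plenty of bent DNA to locate the higher-FRET peak. This gives a better estimate of its centre and width than a sample in which it is barely visible.

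4. Fit the series with two Gaussians, sharing their centres and widths across concentrations and letting both areas vary. Use the same burst selection for every sample, and inspect the residuals in the ordinary way.

5. Calculate the bent fraction as B/(B + U), where B is the area of the higher-FRET peak and U that of the lower. Use areas because the peaks may have different widths, which would make their heights misleading.

6. Repeat the titration with independently prepared samples, and calculate the mean and spread at each concentration.

Forcing a third curve of fixed area into these fits would take counts from the populations you want to measure, and could bias the fractions, especially where one peak is small. Go ahead with the two-Gaussian analysis and plot the bent fraction against TBP concentration.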